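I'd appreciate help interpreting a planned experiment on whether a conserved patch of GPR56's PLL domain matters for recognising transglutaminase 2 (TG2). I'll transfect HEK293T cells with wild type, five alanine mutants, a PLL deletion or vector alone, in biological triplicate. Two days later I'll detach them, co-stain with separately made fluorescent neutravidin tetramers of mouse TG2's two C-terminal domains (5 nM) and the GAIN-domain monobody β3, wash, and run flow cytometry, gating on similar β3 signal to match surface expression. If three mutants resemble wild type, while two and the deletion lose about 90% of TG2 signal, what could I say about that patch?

Let's draw the receptor with the GAIN domain near the membrane and the PLL domain beyond it. We need both probes on the same cell, so could β3 obstruct TG2? It binds GAIN, while the patch we're testing is on PLL, and strong TG2 staining of co-stained wild type would show that the probes can work together. Any modest interference should be shared across constructs at matched β3 signal. To create our result, β3 would have to suppress binding tenfold in just two alanine mutants on a domain it doesn't bind, which is unlikely. Its position actually helps us, because it lets us count surface receptors even when PLL is deleted.

Next, could those two substitutions simply misfold PLL? Matching β3 signal deals with poor surface delivery, but it reports directly only on GAIN. Gross misfolding often causes retention in the ER, so normal surface staining before gating would be reassuring, especially if the side chains are exposed. A local structural change remains possible, which limits claims about direct contact but still leaves those residues important for recognition.

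Finally, we should ask what 90% means. Tetramers bind with avidity and must survive washing, so signal doesn't scale directly with affinity. A mild defect could hide among the three normal-looking mutants, but two mutants falling to the deletion's level still indicates a real binding defect.

So we can say that the PLL domain is needed for most of the binding to TG2's C-terminal domains, and that two residues in the conserved patch are critical for it, independently of surface abundance. The patch is very likely part of the binding site. The other three side chains are individually dispensable under these conditions. We should report roughly 90% less binding signal at matched expression, without converting that into a tenfold affinity change.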